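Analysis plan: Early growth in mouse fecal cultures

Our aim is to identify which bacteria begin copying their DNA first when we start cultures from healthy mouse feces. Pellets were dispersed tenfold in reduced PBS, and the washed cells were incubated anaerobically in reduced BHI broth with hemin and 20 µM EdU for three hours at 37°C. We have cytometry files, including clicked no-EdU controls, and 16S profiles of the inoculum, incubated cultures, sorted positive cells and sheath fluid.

The analysis will proceed as usual. Labeling fails when cells are incubated in diluted fecal supernatant alone, which probably cannot support replication. These cells were in reduced broth, which supports labeling, and growth in culture is what we want to describe. No change of medium or repeat incubation is needed.

We will calculate positives as a fraction of DNA-stained cells and subtract the no-EdU background. After checking the sheath fluid for contaminants, we will report taxa enriched in the positive fraction relative to the whole incubated culture, without treating unlabeled taxa as dormant.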